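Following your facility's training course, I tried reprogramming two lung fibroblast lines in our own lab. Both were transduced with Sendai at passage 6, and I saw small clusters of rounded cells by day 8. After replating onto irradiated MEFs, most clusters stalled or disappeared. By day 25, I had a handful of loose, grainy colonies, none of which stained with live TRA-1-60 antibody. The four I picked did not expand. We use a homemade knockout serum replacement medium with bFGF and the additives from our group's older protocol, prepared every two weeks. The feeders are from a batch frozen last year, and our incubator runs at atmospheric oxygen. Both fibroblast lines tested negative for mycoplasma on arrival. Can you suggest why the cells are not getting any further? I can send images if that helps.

The likeliest problem is the culture conditions after replating. Early clusters suggest that Sendai got in, while grainy, TRA-1-60 negative colonies are probably partially reprogrammed. I would check these in order:

- The medium may be running short of bFGF, which decays quickly when warm. Make it weekly with 20% serum replacement, add fresh bFGF at 10 ng/mL, and feed daily. Omit extra additives beyond glutamine, non-essential amino acids and 0.1 mM mercaptoethanol, since inhibitors from older or mouse protocols can stall human cells.
- The feeders may recover poorly, although a year in liquid nitrogen is fine. Plate about 25,000 viable cells per cm² on gelatin a day ahead.
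- The fibroblasts may be slowing down or have acquired mycoplasma since arrival. Retest, and use the earliest vigorous passage.

The quickest test is to grow an established iPSC line for a week in your medium and in fresh commercial medium, both on your feeders. Failure only in yours implicates the medium, while failure in both points to the feeders. Those cells also provide a positive control for your antibody.

For the next attempt, split the day 7 cells between feeders and vitronectin with Essential 8, and freeze the surplus. Low oxygen helps, but is not essential. Please send the additive list with concentrations, along with images from days 8 and 25.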